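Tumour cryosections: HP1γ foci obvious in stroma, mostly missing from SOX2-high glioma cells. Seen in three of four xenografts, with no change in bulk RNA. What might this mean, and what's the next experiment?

My best bet is that HP1γ is distributed differently in the SOX2-high cells, which would fit unchanged RNA, but the comparison with stroma has a serious confound. Xenograft stroma is mouse, and mouse nuclei have large chromocentres that concentrate HP1 into obvious foci. Human nuclei generally lack these, and their HP1γ often looks diffuse or finely granular. The simplest explanation is therefore a species difference.

The next experiment is to compare SOX2-high and SOX2-low human cells within the same sections. Co-stain HP1γ, SOX2 and a human-specific marker such as human nuclear antigen or lamin A/C, with DAPI, and stain adjacent sections for H3K9me3. Include all four xenografts, take confocal stacks at fixed settings, and measure total nuclear HP1γ and the fraction in foci in roughly 100 cells per group per tumour. Treat each tumour as one replicate. You can get a quick preview from the existing images, since mouse nuclei stand out by their bright DAPI spots.

If all the human cells look alike, species is the likely answer. If only SOX2-high cells lack foci but retain total signal, that supports redistribution linked to cell state. Persisting H3K9me3 foci would then suggest altered HP1γ recruitment, while losing both would suggest broader heterochromatin reorganisation. Lower total signal would point to less protein, which bulk RNA cannot exclude. Check Ki-67 and exclude mitotic cells too, because HP1 distribution varies through the cell cycle.

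Should the difference hold, post-fix a spare slide in 4% PFA for 30 minutes at 37°C and see whether foci appear. Routine fixation can make heterochromatin marks look lost in mouse embryonic germ cells while their neighbours stain normally, though this may not apply to glioma, and HP1 may recover only partly. Confirm the difference with a second HP1γ antibody and in patient sections, where tumour and stroma are both human. Then differentiate matched glioma stem cell cultures for about a week and see whether foci appear as SOX2 falls. Have a close look at the fourth xenograft as well, starting with whether its fixation, SOX2 level or mouse cell content differs.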